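When you estimate or compare rate constants from uptake curves, look for a fast early rise before slower uptake. This shape is common for cadmium and organics entering polystyrene particles, and occurs for organics entering polypropylene. The usual single exponential forced through zero, q = qe[1 − exp(−kt)], then gives a higher k than a model that separates the phases, often about twofold and sometimes tenfold. The gap may not cancel between materials, and can reverse the apparent effect of aging.

This happens because one constant must cover both the fast rise and the slow approach to equilibrium. The fast phase probably reflects diffusion layers developing inside the polymer, although rapid but not instantaneous surface binding could give the same shape. Either way, the usual k blends two timescales.

1. Refit with q = qe − (qe − q0)exp(−kt), leaving the intercept q0 free and omitting the (0,0) point. Do both, since keeping the origin leaves most of a large gap. A sizeable q0 and a drop in k signal blended phases, but a small q0 does not rule them out. This is a partial cure, usually landing within about twofold of the next model's k.

2. Even if q0 is small, also fit the early transient explicitly, integrating from q(0) = 0:

   dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)]

   Here r0 is the initial uptake rate, τ the transient's relaxation time and qe the equilibrium uptake. Expect a closer fit than the forced-zero one, though with two extra parameters that alone proves neither the mechanism nor the true k.

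3. Compare early and late residuals, and stability across starting values. Where the data cannot distinguish the models, report the range.

This applies to roughly spherical particles in simple aqueous media, with linear sorption and no more than 10% solution depletion. The measured uptake must approach a plateau, or k and qe can differ between models by orders of magnitude. Check first in fibres, films or natural waters, and measure release before assuming that the same k governs it.

When the curve nears a plateau, the usual fit still gives a partition coefficient within roughly 10% of the transient model's.

If both refits leave k little changed and neither fits clearly better, keep the usual fit. Otherwise, report the fast and slow phases separately. Even a threefold difference under the usual fit can reverse, so trust a ranking only if it holds under both refits.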